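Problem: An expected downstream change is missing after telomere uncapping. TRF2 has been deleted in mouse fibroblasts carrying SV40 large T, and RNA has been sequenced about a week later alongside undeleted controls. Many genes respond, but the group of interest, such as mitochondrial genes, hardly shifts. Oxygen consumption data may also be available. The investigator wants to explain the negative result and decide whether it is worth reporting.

Likely misdiagnosis: It is easy to conclude that large T disabled p53 and so prevented the change. However, large T inhibits the protein without removing its gene. Under persistent damage at many chromosome ends, these cells can induce p53 targets and stop proliferating. Your genes may have stayed flat despite a responding pathway.

What to do:

1. Check the line's history and genotype. If Trp53 is intact and the damage was strong and sustained, expect a clear rise in Cdkn1a and p53 targets generally. Expect Mdm2 to rise too, by a less predictable amount.
2. Verify that TRF2 and its partner RAP1 declined. Plate a colony assay, in which deleted cultures should form few or no colonies. Cells that escaped deletion can take over and weaken the signal.
3. Perform the decisive check. Order all genes by signed differential expression statistic and run enrichment for the Hallmark p53 set and a senescence set. Look for Mdm2 and Gdf15 to accompany Cdkn1a, which is not specific by itself.
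4. Quantify those transcripts by qPCR relative to undeleted cells.
5. If they are induced, report that your genes were unchanged despite induction of p53 targets. If they are flat after efficient deletion, p53 inhibition or loss becomes a reasonable explanation to test.
6. Divide respiration by citrate synthase activity, a proxy for mitochondrial mass. Arrested cells enlarge, so higher consumption per cell may only reflect size.
7. Where possible, repeat the negative finding in nonimmortalized fibroblasts, since large T could still blunt part of the response.

Limits: The evidence behind this expectation is narrow and does not prove dependence on p53, which you could test by knocking out Trp53. Do not assume it holds for mild or brief damage, p53-null lines, human cells or other viral oncoproteins.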